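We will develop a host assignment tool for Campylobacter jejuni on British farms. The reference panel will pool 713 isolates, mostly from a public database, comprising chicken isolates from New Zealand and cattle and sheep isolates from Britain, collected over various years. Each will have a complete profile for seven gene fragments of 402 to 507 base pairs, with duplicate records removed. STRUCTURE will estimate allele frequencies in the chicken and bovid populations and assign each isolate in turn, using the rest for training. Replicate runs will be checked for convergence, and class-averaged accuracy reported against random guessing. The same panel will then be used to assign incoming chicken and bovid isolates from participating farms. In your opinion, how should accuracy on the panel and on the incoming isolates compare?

Because each isolate is held out for testing, panel accuracy appears to forecast farm accuracy. However, every chicken isolate is from New Zealand and every bovid isolate is British, so STRUCTURE can score well by recognising country or sampling period. Holding isolates out preserves that shortcut. It would be harmless if allele frequencies barely differed between countries, but New Zealand's isolated poultry industry makes that unsafe to assume. Real host signal should transfer, yet any alleles typical of Britain will count towards bovids. Expect lower accuracy on incoming isolates, chiefly through British chicken isolates being called bovid. Add contemporary British chicken isolates and validate on held-out farms before deployment.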